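Look at solvent-treated, Chlamydia-infected cells and you might decide that infection adds only modest methylation to host histones. But if the solvent arrived in fresh medium, the feeding itself suppressed some marks, possibly by resupplying the enzymes that erase them. Only undisturbed wells reveal that the control procedure is doing something.

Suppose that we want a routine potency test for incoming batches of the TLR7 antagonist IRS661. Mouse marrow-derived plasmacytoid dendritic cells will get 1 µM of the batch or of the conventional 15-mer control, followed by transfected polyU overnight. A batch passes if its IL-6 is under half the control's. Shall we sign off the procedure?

Once again, no wells show life without the control treatment. Refeeding at least affects both groups equally, but the 15-mer goes into just one, so it biases the comparison itself. It can raise polyU-driven IL-6, and a weak batch could pass. It can even induce IL-6 and IFN-α with no agonist, though you'd see little amiss in agonist-driven IFN-α.

We therefore need a different control as well as extra wells. Specify a fully phosphorothioated 20-mer scramble of IRS661, also at 1 µM, and add vehicle. Measure both cytokines with medium, transfection reagent alone and complexed polyU. Sign off only when the scramble leaves unstimulated cells at baseline and gives a stimulated ratio to vehicle near one.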